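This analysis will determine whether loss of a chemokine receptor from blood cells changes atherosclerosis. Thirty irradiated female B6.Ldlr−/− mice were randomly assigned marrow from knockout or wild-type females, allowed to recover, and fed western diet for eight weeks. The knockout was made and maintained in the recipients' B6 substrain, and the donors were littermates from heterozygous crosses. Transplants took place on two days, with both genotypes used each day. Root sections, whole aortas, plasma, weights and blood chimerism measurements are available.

**Choice of comparison.** Comparing recipients of different donors can mislead when the donors come from strains with different susceptibility to atherosclerosis. The graft supplies plaque macrophages, so a resistant background such as BALB/b may hide the harm done by alloreactive T cells. That situation requires each donor's marrow with and without T cells. Here the donors are littermates on the recipients' own background. They differ systematically only at the gene under study, so we will compare the two groups directly.

**Steps.**

1. We will confirm donor genotypes and tabulate engraftment, deaths and weight by group. Exclusion rules will be fixed before the group codes are opened.

2. A blinded reader will measure root plaque at matched distances from the valve and average the sections to give one value per mouse. This is the primary outcome.

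3. We will calculate the effect as mean area with knockout marrow minus mean area with wild-type marrow. A linear model containing genotype and transplant day will provide the adjusted estimate and its 95% confidence interval. Where recipients share an individual donor or a cage, we will account for that clustering.

4. We will inspect the residuals. If spread increases with the mean, we will analyze log area and report a ratio of geometric means.

5. We will repeat the analysis for the percentage of the whole aorta covered by plaque, as a secondary outcome.

6. We will compare total cholesterol and lipoprotein fractions. These will stay out of the primary model because the gene could act through them.

**Interpretation.** A difference will be attributed to loss of the receptor from marrow-derived cells, for early lesions in irradiated Ldlr−/− hosts. Plaque findings after transplantation are not always consistent across laboratories, so the result should be checked in an independent cohort.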